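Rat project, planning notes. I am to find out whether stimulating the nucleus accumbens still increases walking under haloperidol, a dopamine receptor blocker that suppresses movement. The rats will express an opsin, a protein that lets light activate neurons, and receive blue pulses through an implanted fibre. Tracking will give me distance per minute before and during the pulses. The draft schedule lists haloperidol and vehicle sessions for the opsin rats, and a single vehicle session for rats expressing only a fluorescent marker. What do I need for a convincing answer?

A quick analysis would credit the opsin with any rise under haloperidol, although nothing in this schedule shows what a drugged rat does without one. In mice given 1 mg/kg raclopride, another dopamine blocker, open-field locomotion rises during pulsed green light to the ventral hippocampus with no opsin present. Undrugged opsin-free mice show no such rise. I can't assume my rats behave likewise, but if they do, my controls would look clean while I reported a false effect.

I'll start by giving the marker-only rats two tethered haloperidol sessions, laser on and laser off, in counterbalanced order. Over matching minutes, a larger rise or smaller fall with the laser points to light, while similar rises point to drift.

Either way, both groups need haloperidol and vehicle, counterbalanced, with full washout and equal light power, timing and prior exposure. I'll take light-on minus baseline distance per minute, then subtract the controls' mean change from the opsin rats' within each treatment. I'll report persistence only if the confidence interval for the haloperidol difference lies above zero.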